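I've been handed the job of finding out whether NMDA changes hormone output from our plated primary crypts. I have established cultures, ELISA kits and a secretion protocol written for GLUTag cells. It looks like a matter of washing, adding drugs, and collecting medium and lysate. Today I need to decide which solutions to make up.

My instinct is to drop magnesium to unblock the channel. But crypts can lift fast without it, calcium notwithstanding, and a depleted lysate would look like extra secretion. GLUTag tolerance tells me nothing here. I'll put 1.2 mM in both washes and drug solutions. Since the warning is anecdotal, I'll also take spare wells through the whole assay at 1.2, 0.6, 0.3 and 0.1 mM, counting the same fields before and after. I'll stimulate with less only if attachment, LDH leakage and control secretion hold steady. Residual block could still hide a response.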